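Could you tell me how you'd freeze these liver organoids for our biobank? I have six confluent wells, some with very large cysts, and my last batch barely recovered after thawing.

I'd split them once more and freeze them two to three days later, while they're small and actively growing. Large cysts freeze poorly, so they are a likely reason for your last result. Break them up, replate at about 1:3, and keep one well growing until you've tested a thaw.

On freezing day, collect the domes in cold basal medium using BSA-coated tips. Pipette into fragments of roughly 50 to 100 µm, avoiding single cells, and spin at 200 to 300 g for five minutes at 4°C. If a cloudy gel layer remains, wash again or give them 20 to 30 minutes in Cell Recovery Solution on ice.

Resuspend in cold CryoStor CS10, using one or two dense 24-well domes per 0.5 to 1 mL vial. A mix of 90% FBS and 10% DMSO is a cheaper alternative if serum is acceptable for your bank. Get the vials into a controlled-cooling container at minus 80°C within about ten minutes, then move them to vapor-phase liquid nitrogen the next day. If you must freeze today, fragment the cysts thoroughly and put extra material in each vial.

Thawing matters just as much. Warm the vial at 37°C until a sliver of ice remains, gradually add 10 mL of basal medium with 1% BSA, and spin. Plate densely, into the same number of domes you froze or fewer, with 10 µM Y-27632 for three days. For human ductal liver organoids, using your isolation medium with Wnt and Noggin for those days can also help. Small cysts should appear within two to four days, but give slow cultures a week or more.

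Before calling the batch banked, test for mycoplasma and thaw one vial after a week in nitrogen. If recovery is still poor, replate some unfrozen fragments alongside your next freeze. If those struggle too, look at your pipetting or growth medium, and if they thrive, look at the cooling, storage and thaw.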